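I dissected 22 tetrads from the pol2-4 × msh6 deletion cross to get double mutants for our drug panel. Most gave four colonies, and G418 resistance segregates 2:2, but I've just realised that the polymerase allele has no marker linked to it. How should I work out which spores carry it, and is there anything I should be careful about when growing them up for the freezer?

Genotype them by colony PCR and Sanger sequencing. The pol2-4 allele is D290A plus E292A, so one short read covers both changes. POL2 and MSH6 are unlinked, so about half your G418-resistant spores, roughly 20, should be doubles.

1. Design primers for a 400 to 600 bp product centred on those codons.
2. Start with all four spores from six to eight complete tetrads, plus both parents. This confirms 2:2 segregation and gives you sibling wild types and single mutants for the panel.
3. Heat a speck of colony in 20 µL of 20 mM NaOH at 95 °C for 10 minutes, spin, and use 1 µL per 25 µL PCR. If that is unreliable, use a lithium acetate/SDS prep.
4. Check mating type and the other markers, and confirm the msh6 deletion by PCR in the keepers.

For repeated crosses, allele-specific PCR or a dCAPS assay is cheaper once validated against sequenced spores. If your strains are CAN1, you can also replica plate patches onto arginine dropout with 60 µg/mL canavanine. Doubles should give far more papillae than either single, but standard W303 is already resistant.

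The main concern when growing them is that losing both proofreading and Msh6 makes a very strong mutator, so every passage adds mutations that could alter drug response. Patch candidates now and freeze them in 15% glycerol at −80 °C while you await sequences. Include the small colonies, since picking the healthiest can select against doubles or favour suppressors. If doubles turn out to be scarce, genotype the incomplete tetrads to see whether they were the missing spores.

Keep at least three or four doubles from different tetrads and run them as biological replicates. Start each experiment from a fresh freezer scrape, and check growth on glycerol to exclude petites. Freeze the heterozygous diploid too, because it is much more stable and lets you dissect fresh doubles whenever isolates disagree.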